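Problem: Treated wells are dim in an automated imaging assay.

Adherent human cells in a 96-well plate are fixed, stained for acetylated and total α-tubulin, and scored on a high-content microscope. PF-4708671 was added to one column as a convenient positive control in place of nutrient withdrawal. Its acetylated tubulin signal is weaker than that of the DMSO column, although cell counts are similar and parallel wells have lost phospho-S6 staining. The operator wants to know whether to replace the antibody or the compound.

Likely cause: Both reagents may be working. Dimmer staining is the expected direction for this compound, which makes it unsuitable as a positive control. Nutrient withdrawal turns S6K1 off with Thr389 dephosphorylated. PF-4708671 turns it off with Thr389 hyperphosphorylated, which reportedly favors the nucleus. On the current model, this drains the dephosphorylated cytoplasmic pool that sustains tubulin acetylation.

Remedy: Restore a real stress as the positive control, then confirm the diagnosis.

1. Record how each treatment affects S6K1 level, catalysis, phosphorylation and distribution. A mismatch in any of these means that you cannot assume one replaces the other.
2. Lay out a concentration series lasting about three hours and a time series at about 10 µM. Include matching DMSO wells and separate starved wells.
3. Keep exposure settings fixed and subtract background. Divide acetylated by total tubulin intensity, then divide by the same ratio in DMSO wells. Expect values to drop further below one with dose and time, but set no preset cutoff.
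4. Blot sister cultures for both tubulin signals, phospho-S6, total S6, phospho-Thr389 and total S6K1. Loss of phospho-S6 confirms inhibition even when the Thr389 band strengthens.
5. Compare the patterns. Drug wells should gain Thr389 phosphorylation and lose acetylation, while starved wells should do the reverse. Both should lose phospho-S6.
6. Add S6K1-depleted and re-expressing cells as references. Depletion should also dim the stain, although S6K2 may soften the effect.

Limits: The drug response has little documentation across cell lines, and its mechanism is inferred. To look for off-target action, treat cells lacking S6K1. To examine location and the need for catalysis, score nuclear and cytoplasmic S6K1 and compare kinase-dead, non-phosphorylatable and phosphomimetic rescue. Measure Thr389 afresh before applying this diagnosis to another S6K1 inhibitor. It does not cover mTORC1 inhibitors, which lower phosphorylation there.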